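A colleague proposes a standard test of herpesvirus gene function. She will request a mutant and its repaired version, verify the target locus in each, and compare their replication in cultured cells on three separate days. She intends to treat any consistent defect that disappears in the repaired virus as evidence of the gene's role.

The plan needs one major addition, which is whole-genome sequencing of both working stocks. Viruses with the correct target alleles can differ by around a dozen protein-altering mutations elsewhere, and any resulting defect would recur on all three days. Such mismatches occur in herpes simplex virus 1 strain 17syn+ derivatives from one source. Her numbers could be different, but her pair deserves the check.

She should limit passage, map both genomes to a common reference and verify the edit's endpoints. She should then catalogue unshared substitutions, indels, large deletions and foreign sequence, noting coding effects, the fraction of reads supporting each, and unresolved regions. Intermediate fractions point to a mixture.

The repaired virus is a valid control when essentially all near-fixed variants outside the edit are common to both. Otherwise, she can use a fresh, sequenced pair from one cloned genome, or compare independent, sequenced mutants with several viruses intact at that locus.

I recommend running the assay, but withholding the claim about gene function until the backgrounds match or independent mutants bear it out.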